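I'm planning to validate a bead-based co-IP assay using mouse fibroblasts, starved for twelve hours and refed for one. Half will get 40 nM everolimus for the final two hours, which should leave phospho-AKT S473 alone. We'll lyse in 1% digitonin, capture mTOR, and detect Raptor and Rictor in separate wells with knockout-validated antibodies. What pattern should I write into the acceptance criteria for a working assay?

Cross-reactivity is the usual fear with a new immunoassay, but your knockout validation deals with that.

I'd look harder at where your expected answer comes from. You are testing a binding assay with a treatment whose selectivity is defined by signalling. Phosphorylation is a running balance of kinases, phosphatases and feedback, while binding is scored after the cell has been dissolved and the beads washed. A treatment that is selective by one measure needn't be selective by the other.

For you, the tempting criterion is that Raptor falls and Rictor holds, since AKT is spared. That sets the expected Rictor signal too high. You could reject a good assay as nonspecific, or keep adjusting it until it stopped detecting a real change.

Under your conditions, expect everolimus to reduce both Raptor and Rictor recovery, with phospho-AKT unchanged. Nobody yet knows why. Write that down as the expected pattern, and make agreement with an independent method the test for acceptance. Split each lysate between the beads and a conventional IP followed by a denaturing blot, which helps exclude a masked epitope posing as a lost partner. Keep some lysate for phospho-S6 and phospho-AKT. Use four or more matched biological replicates, express each partner per captured mTOR relative to vehicle, and pass the assay if the two methods agree on both partners.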